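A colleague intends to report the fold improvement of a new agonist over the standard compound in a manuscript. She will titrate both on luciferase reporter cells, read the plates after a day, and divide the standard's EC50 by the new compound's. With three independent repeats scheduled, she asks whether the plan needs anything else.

Reporter signal builds throughout an incubation, so a potency ratio can depend on when you stop. In THP-1 interferon reporter cells, diABZI-3's advantage over SR-717 expands some 70-fold from 8 to 24 hours, and my bet is that its slower start is part of the reason.

Her repeats all sample one moment. She should collect complete curves early and late, divide the EC50s at each time, and test across repeats whether the log ratio shifts. If it does, she should publish both values with their hours, then compare onset at equally effective doses.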